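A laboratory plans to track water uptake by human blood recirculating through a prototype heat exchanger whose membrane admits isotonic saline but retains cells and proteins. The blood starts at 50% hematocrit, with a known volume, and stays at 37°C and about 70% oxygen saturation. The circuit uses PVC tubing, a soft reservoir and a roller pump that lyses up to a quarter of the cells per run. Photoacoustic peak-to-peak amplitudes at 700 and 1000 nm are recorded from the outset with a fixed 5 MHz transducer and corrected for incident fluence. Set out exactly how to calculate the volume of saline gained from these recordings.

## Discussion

My starting point is conservation of hemoglobin. The membrane retains it, so if amplitude were proportional to its concentration, the saline gained would be the initial volume multiplied by the quantity (initial amplitude divided by current amplitude, minus one). I need to decide whether that proportionality survives a run.

Constant temperature removes thermal drift in the pressure generated, and constant saturation removes the main spectral change. Incident fluence is corrected, and the soft reservoir accommodates added volume. Water absorbs at 1000 nm, but that contribution could be calibrated.

Lysis is harder to dismiss. It leaves total hemoglobin unchanged, which makes it look harmless. Yet at these wavelengths, blood at 50% hematocrit scatters light much more strongly than it absorbs it, and that scattering depends on the refractive contrast between cells and plasma. Lysis both removes scatterers and reduces the contrast around the survivors. This changes the fluence inside the blood, which correcting for incident light cannot repair. Releasing hemoglobin also changes the thermoelastic surroundings of the absorber. I would expect amplitude to shift, probably downward, with no saline entering at all. Even a 10% fall would masquerade as an 11% volume gain.

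Could the second wavelength rescue this? Dilution and lysis both alter scattering at both wavelengths, so I cannot assume that a ratio cancels lysis while preserving a useful dilution signal. Nor does the initial recording calibrate damage that accumulates later.

I am fairly confident that these recordings alone cannot give a trustworthy volume, although I cannot predict the size of the bias. I would take well-mixed samples at baseline and at each time point, lyse them completely, and measure total hemoglobin spectrophotometrically, including the plasma fraction. With initial volume V0 and total concentrations C0 and Ct, the saline gained is V0 × (C0/Ct − 1), provided the volume withdrawn is negligible.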